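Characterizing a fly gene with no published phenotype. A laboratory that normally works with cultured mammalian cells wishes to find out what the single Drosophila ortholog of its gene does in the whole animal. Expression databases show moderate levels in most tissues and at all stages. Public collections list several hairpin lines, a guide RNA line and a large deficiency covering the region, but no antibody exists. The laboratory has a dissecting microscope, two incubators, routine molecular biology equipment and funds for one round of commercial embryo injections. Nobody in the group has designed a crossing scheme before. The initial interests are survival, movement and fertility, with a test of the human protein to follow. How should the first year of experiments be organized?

Use RNAi for a quick first look, make a null allele by crossing as the main evidence, and spend the injection round on rescue constructs. Allow two weeks per generation at 25°C, and ask a fly laboratory to check your schemes and teach virgin collection and marker scoring.

- In months 1 and 2, order two independent hairpins, their background controls, the guide line, the deficiency, nos-Cas9, balancers and GAL4 drivers. Confirm that the guide is designed for knockout rather than activation, and check whether cutting could disturb an overlapping gene. Run one incubator at 25°C and the other at 18°C for backup stocks, and arrange CO2 anesthesia.

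- In months 2 to 4, cross the hairpins to Act5C-GAL4, count adults against balancer siblings, and check knockdown by qPCR. Follow up with elav-GAL4 for neurons and Mef2-GAL4 for muscle. Treat death or poor movement as provisional until you have the null, even if CRISPR in body cells gives the same result, because unrelated artifacts can make flies similarly sick.

- In months 3 to 6, cross the guide to nos-Cas9, cross the offspring to a balancer, and establish about twenty lines from single flies. Sequence them and keep two independent early frameshifts. Meanwhile, have UAS-fly and UAS-human cDNAs injected into the same attP site, on a different chromosome from the gene. A small tag gets around the missing antibody, but include untagged versions if affordable.

- In months 6 to 9, test each allele over the deficiency, which avoids homozygosing background mutations. Measure eclosion and lifespan, climbing in about six groups of ten age-matched flies per sex, and offspring from fifteen to twenty single flies of each sex mated to wild type. If mutants die, find the lethal stage using a GFP balancer and study adults with tissue-specific RNAi. If they lack the RNAi phenotype, repeat the knockdown in null and wild-type backgrounds. A phenotype that persists without the target is an artifact, while protection suggests that the nulls compensate for the loss.

- In months 9 to 12, test rescue with a ubiquitous driver, including driver-only and UAS-only mutant controls. Start building these stocks earlier, since they take several generations. Failure of the human protein is only informative if the fly cDNA rescues.

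If the guide yields nothing, include a new guide construct in the injection order. When drawing crosses, remember that males have no meiotic recombination, so passing unbalanced chromosomes through males keeps them intact.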